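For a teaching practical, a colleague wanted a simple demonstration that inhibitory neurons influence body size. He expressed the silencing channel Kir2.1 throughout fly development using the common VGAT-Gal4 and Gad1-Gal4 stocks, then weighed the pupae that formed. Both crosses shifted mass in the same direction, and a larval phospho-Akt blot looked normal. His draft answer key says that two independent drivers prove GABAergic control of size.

The key overstates the evidence. During larval growth, these drivers silence different populations, neither wholly GABA-positive. VGAT-Gal4 also reaches the growth-regulating insulin-producing cells, whereas Gad1-Gal4 does not, so similar pupae may reflect different neurons. A normal blot leaves that possibility open.

He should silence with Ilp2-Gal4, and separately add Ilp2-LexA and LexAop-Gal80 to the VGAT-Gal4 cross. After confirming reporter loss in those cells, he should weigh each sex against matched controls. Their contribution is unproven, but rescue would implicate them. For now, the key should credit only the cells each driver labels.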